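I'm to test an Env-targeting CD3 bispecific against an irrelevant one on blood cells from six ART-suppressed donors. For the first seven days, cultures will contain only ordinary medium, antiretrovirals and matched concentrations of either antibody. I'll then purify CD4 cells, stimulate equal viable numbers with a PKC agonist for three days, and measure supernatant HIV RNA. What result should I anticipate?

Unequal cell recovery comes to mind first, but plating equal viable numbers deals with it. More interesting is that my baseline receives a powerful drug, and a baseline already pushed downwards can swallow a real reduction. That happens when a fungal gene knockdown in mouse lung is judged against brain, where the engineered fungus can also fare badly, probably from overexpressing the gene.

The HIV version needs a stimulating pretreatment: an earlier spell with agonist lowers some donors' response to a second stimulus. My cells first meet the agonist at readout. There is no earlier exposure to blunt that response.

So I'll run the two arms in replicate and calculate 100 × (1 − active/control) from the medians. I expect a small reduction or none, since latent cells display little Env, and I'll report it as the bispecific's effect without prior latency reversal.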